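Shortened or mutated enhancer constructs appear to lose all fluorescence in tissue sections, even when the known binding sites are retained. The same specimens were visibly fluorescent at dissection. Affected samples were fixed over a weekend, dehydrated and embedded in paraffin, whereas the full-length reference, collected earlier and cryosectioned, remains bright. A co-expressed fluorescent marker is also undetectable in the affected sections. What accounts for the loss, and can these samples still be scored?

The loss is almost certainly caused by processing. Prolonged fixation reduces fluorescent protein signal, and alcohol dehydration, clearing and hot paraffin can destroy what remains. Fluorescence at dissection shows that the constructs were active, and the disappearance of the co-expressed marker points to damage affecting both proteins. The cryosectioned reference escaped the solvents and heat, so the comparison says nothing yet about the enhancer changes.

The samples can probably still be scored by immunostaining, because the protein usually remains after its fluorescence is gone. Cut fresh sections at about 5 µm, dewax, rehydrate and perform antigen retrieval in 10 mM citrate at pH 6 for about 20 minutes at 95 to 100 °C. If staining is weak, try Tris-EDTA at pH 9, which often helps after long fixation. Use charged slides so that sections stay attached, and an antibody validated for paraffin. Chromogenic detection or a far-red secondary avoids much of the autofluorescence. Antibodies against GFP also recognize YFP and CFP, so check that yours can distinguish the reporter from the marker.

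Pilot this on a specimen that was bright at dissection, alongside reporter-negative tissue, and stain for the marker on an adjacent section. Marker-positive, reporter-negative tissue is informative once the reporter stain is known to work, whereas tissue negative for both should be recorded as unscorable. If antibodies fail, in situ hybridization for the reporter transcript with a method designed for paraffin sections is a reasonable fallback.

Recovered staining will show where the constructs are expressed, but its intensity cannot be compared with native fluorescence in the reference. For a rough comparison, put full-length specimens through the same fixation, embedding and staining. Dissection photographs may also help if exposures matched. For a quantitative comparison, collect all constructs together, fix in 4% paraformaldehyde at 4 °C for about two to four hours for small specimens, cryoprotect in 30% sucrose and cryosection. Image them with identical settings and normalize to the co-expressed marker.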